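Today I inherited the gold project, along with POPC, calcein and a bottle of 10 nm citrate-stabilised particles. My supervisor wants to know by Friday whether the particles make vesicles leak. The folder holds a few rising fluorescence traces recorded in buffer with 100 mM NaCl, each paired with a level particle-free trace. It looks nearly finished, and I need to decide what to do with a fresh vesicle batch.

More replicates would leave my main question unanswered: does the gold need the NaCl? Citrate gold can make these membranes leak in saline while merely binding and bending them in low salt. The level traces cannot tell me, because an effect requiring both ingredients disappears when either is missing. I need gold without added salt.

I will load the vesicles with 50 mM calcein in 3 mM citrate and remove free dye on a size-exclusion column equilibrated with buffered sucrose. I will measure the loading solution's osmolarity and match two media to it, one sucrose and one NaCl, with identical buffer and pH. I should not simply use 500 mM sucrose, which has over twice the osmolarity of 100 mM NaCl.

The essential run is four time courses, covering each medium with and without gold. They must share one vesicle batch, and the particle-to-lipid ratio must stay fixed. In case sucrose itself protects membranes, I will also test gold in dilute buffer alone, beside a blank that captures osmotic leakage.

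Each run ends with Triton. My percentage release is 100 × (F − Fblank)/(FTriton − Fblank), always with the blank from that medium. Mixing gold with free calcein will show whether quenching matters, though it may be negligible.

Retained dye would not mean that nothing happened, since particles this small can cluster on membranes or become wrapped in tubes. I will assess binding and aggregation in each medium by electron microscopy, light scattering and the plasmon absorption peak.

On Friday I will report salt-dependent leakage if release occurs only in NaCl, or that added salt is unnecessary if it occurs in both. The saline result remains physiologically relevant either way. I cannot claim that ions stiffen the bilayer and promote defects, as that is unproven and aggregation could contribute. Other coatings, other lipids, protein-containing media and cells would each need testing.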